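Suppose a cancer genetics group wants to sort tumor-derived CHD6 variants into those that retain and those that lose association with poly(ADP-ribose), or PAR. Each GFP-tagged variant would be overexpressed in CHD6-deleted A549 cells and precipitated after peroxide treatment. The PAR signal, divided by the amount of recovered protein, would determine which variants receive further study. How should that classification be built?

Start with what produces the band. Below saturation, approximately:

PAR signal ∝ recovered bait × available PAR × strength of association.

Dividing by bait leaves two factors. The ratio ranks association only if available PAR is comparable among samples.

Here it cannot be assumed comparable. Overexpressed CHD6 lowers peroxide-induced PAR despite inhibition of the degrading enzyme PARG, and in these cells that requires its ATPase and double chromodomain. A variant that disables either could leave more polymer and appear to bind better. Wild type could look like a nonbinder. Dividing by input PAR cannot rescue a signal lost in background.

It follows that the experimenter must fix the PAR supply. Load one batch of streptavidin beads with biotin-PAR, quench with biotin and wash. Rotate 5 µL of packed beads with 2 mg of each extract, containing 5 µM PARG inhibitor, for 2 hours at 4 °C. Wash and blot for GFP, including biotin-only beads, GFP alone and CHD4 as controls.

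At similar expression levels, calculate (PAR-bead signal − biotin-bead signal) ÷ input signal. Classify the variants by this measure of association with supplied PAR, relative to wild type.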